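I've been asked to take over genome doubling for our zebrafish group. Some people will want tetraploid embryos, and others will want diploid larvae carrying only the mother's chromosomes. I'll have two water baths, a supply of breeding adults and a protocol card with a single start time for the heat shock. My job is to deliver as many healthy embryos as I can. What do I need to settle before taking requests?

The start time comes first. I could assume that all zygotes take heat equally well before their own transcription begins, but they don't. Among tetraploids that stall and then divide normally, the share looking normal next day peaks sharply with a shock at 18 minutes. There may be a lesser window near 24. The stage being heated, around the close of pronuclear fusion, is the likely reason, though how it helps is unexplained.

What I have to deliver, however, is healthy embryos per egg. That gain is unproven, because an 18-minute shock could leave me fewer to select. I'll need to measure it.

First, I'll fertilize in vitro so that each clutch shares one clock, and hold everything at 28 °C. I'll fix and stain unshocked embryos at two-minute intervals to see when fusion finishes here.

Second, I'll divide several clutches evenly among starts at 12, 16, 18, 20, 22 and 24 minutes, adding the card's time if it differs. I'll count the eggs in each dish and give exactly two minutes at 42 °C, since I can't assume the peak holds at other doses.

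Third, I'll sort. My starting rule will be to keep both one-cell and two-cell stalls, as either can develop normally. Embryos without a stall or with irregular cleavage go out, as do those with acellular patches, which die within a day.

Fourth, I'll score tetraploids at one day, expecting around seven in ten of those kept to be dead or abnormal across the times. Even the good ones die by about day five, so I should warn people. For maternal diploids, made with UV-irradiated sperm, I'll count inflated swim bladders. Chromosome spreads will verify ploidy.

Finally, I'll divide each healthy count by the eggs treated. If 18 minutes or thereabouts comes out ahead, I'll rewrite the card. If it leads only among sorted embryos, or not at all, the card stays.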